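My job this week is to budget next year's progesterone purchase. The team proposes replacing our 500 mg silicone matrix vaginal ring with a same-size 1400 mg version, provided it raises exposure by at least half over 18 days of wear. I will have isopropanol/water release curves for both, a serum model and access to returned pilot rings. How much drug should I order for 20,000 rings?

The arithmetic gives me 10 kg or 28 kg before process losses. Which is right depends on the exposure gain, and I can't read that from the solvent curves. In silicone progesterone rings of one size, going from 375 to 1500 mg roughly triples solvent release but leaves release over about 18 days of wear nearly flat. Both our strengths sit in that range, so I expect the extra 18 kg would mostly be thrown away inside used rings.

I'll request residual assays on a few returned rings per strength, all worn equally long and nowhere near exhausted. Loading minus residue gives me the amount released. Then I'll set the 1400-to-500 ratio beside the solvent ratio.

If they agree, I can scale. If the worn ratio is near 1, I'll slow each strength's fitted release rates until its curve matches its own worn amount, then run the serum model. A ratio in between means doing that and requesting another loading.

I'll budget 10 kg plus losses, and approve more only if predictions anchored to worn rings clear the exposure target.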